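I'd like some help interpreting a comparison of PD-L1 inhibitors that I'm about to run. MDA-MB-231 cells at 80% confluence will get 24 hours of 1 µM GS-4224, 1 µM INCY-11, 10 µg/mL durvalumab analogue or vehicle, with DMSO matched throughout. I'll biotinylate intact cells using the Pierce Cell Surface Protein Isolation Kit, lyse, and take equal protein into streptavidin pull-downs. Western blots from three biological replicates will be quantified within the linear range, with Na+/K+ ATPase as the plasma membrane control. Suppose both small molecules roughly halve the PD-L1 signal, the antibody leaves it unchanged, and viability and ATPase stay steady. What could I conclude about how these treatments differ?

Let's follow a PD-L1 molecule through the day. It folds in the endoplasmic reticulum, matures in the Golgi and reaches the surface, from which it is gradually internalised and recycled or degraded. Small molecules of this class pair it with another PD-L1, which can promote internalisation and may also hinder export of new protein. The antibody can cover its PD-1 binding face while leaving it in place.

Now we wash and add the biotin reagent. Could a molecule inside the cell be counted? The sulfonated reagent crosses intact membranes poorly, our cells are viable, and we quench before lysis. Some intracellular carryover would mostly blunt the decrease. To hide a halving with antibody, it would have to supply about half of that lane's signal, which is unlikely. Probing the eluates for calnexin or a cytosolic protein would check this.

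Could our molecule instead be on the surface but escape labelling? Dimerisation may cover some lysines, but PD-L1 has several across its extracellular domains, and one biotin is enough for capture. We would need half the molecules to escape altogether, so masking is a poor explanation. The denaturing blot also removes competition between drug and detection antibody.

Could it move while we handle the cells? Some might recycle after drug removal, but prompt, cold washing and labelling largely stop traffic, and any return would make us underestimate the loss.

So we could conclude that, at these doses and 24 hours, both small molecules roughly halve surface PD-L1, while the durvalumab analogue leaves its surface abundance unchanged. That fits removal from the surface versus blockade in place, and does not imply that the antibody inhibits less well. To distinguish internalisation, degradation and reduced delivery, we would blot total PD-L1 in the inputs and follow prelabelled surface protein over a short time course.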